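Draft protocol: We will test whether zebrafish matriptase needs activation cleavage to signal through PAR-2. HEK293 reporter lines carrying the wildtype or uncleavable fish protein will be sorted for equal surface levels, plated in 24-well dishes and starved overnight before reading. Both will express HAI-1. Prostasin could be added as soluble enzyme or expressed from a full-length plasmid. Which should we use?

Comments: Poor delivery of the mutant to the surface is the usual worry, but sorting covers that. More important is that one option uproots a membrane protein. Molecules often work less well without the neighbouring structures that position them. A peptide, for example, can stimulate T cells less after losing residues outside its binding core, possibly because it is held less securely.

Free prostasin similarly keeps its active site but loses its mooring, so the fish mutant could appear to need cleavage when it doesn't.

Use the plasmid. Mammalian zymogen-locked matriptase gives a false negative with soluble prostasin, but near-wildtype signaling with the coexpressed enzyme, probably owing to its anchor. For the fish protein this remains a suspicion to test.

1. Transfect 100 ng of active prostasin plasmid per well, with its anchoring signal intact and HAI-1 held constant.
2. Include inactive prostasin, catalytically dead matriptase and, as a positive control, mammalian R614Q.
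3. Compare soluble enzyme once, and treat prostasin-dependent mutant signaling in either format as evidence that cleavage is unnecessary.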